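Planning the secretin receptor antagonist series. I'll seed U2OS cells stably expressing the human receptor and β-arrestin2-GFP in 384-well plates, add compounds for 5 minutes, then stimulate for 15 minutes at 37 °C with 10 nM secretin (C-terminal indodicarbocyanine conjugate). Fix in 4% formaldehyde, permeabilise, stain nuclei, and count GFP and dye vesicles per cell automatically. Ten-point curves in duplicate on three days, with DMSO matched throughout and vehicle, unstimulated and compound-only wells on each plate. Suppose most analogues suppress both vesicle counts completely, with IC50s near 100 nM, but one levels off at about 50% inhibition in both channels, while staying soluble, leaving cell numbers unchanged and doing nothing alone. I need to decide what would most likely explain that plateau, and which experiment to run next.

Could the dye distort secretin's behaviour enough to create the plateau? It sits at the C-terminus, away from the N-terminal residues that activate the receptor, and the conjugate recruits arrestin and internalises. Every analogue faces the same ligand, and most block it completely, so the label is an unlikely cause.

Agreement between channels points to a real ceiling on inhibition. Solubility and cell numbers are fine, and inactivity alone argues against partial agonism. A simple competitive antagonist should approach complete inhibition as its concentration rises. An allosteric compound stops having further effect once its own site is full, leaving secretin able to bind and signal less well.

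The likeliest explanation is negative allosteric modulation with limited cooperativity. Next, run full secretin concentration-response curves at several fixed analogue concentrations, extending well into the plateau, with a fully inhibiting analogue for comparison. Rightward shifts or reductions in maximum that reach a limit would support allostery, whereas continuing parallel shifts with a Schild slope near one would indicate competition.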